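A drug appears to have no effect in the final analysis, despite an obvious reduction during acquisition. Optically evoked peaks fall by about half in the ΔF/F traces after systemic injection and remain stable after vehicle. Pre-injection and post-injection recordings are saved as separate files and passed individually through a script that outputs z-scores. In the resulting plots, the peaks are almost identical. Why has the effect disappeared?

Separate z-scoring has almost certainly normalized the effect away. Each file is divided by its own standard deviation, and if evoked peaks dominate that value, halving the peaks also roughly halves the denominator. A 10% peak with an SD of 2% and a 5% peak with an SD of 1% both come out as z = 5.

To confirm, print the SD the script uses for each file. It should fall by about half after drug and stay steady after vehicle. Then reanalyze as follows.

1. Calculate ΔF/F the same way for both files, and measure each peak relative to the second or two before stimulation.
2. Express each animal's mean post-injection response as a percentage of its pre-injection mean.
3. Compare that percentage between drug and vehicle, using animals as the replicates.

If you need z-scores, take one SD from a stimulation-free stretch of the pre-injection recording and apply it to both files. Avoid rescaling each trial by its own baseline SD, because the drug may reduce spontaneous fluctuations too.

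Should the two SDs turn out similar, look for another per-file scaling step, such as normalizing to the maximum, and check that the script isn't loading the same file twice. You shouldn't need to repeat any recordings.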